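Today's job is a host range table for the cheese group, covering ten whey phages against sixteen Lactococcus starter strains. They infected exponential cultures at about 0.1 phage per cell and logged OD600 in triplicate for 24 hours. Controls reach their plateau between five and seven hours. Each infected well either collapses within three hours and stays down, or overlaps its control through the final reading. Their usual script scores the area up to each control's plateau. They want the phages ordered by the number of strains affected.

I should run their script as it stands and rank the phages from its calls.

The thing to consider with a plateau cutoff is whether anything happens after it. Certain phages, including some jumbo phages, bring the density down only once the control is stationary. Their curves look untouched during the scored interval, and their host range comes out too narrow. Where that is possible, the remedy is a fixed 0–24 hour integral with lysis speed listed separately.

These plates already settle the matter. Every collapse is over at least two hours before the earliest plateau, and all the remaining wells follow their controls for the whole day. A longer integral would make the hits look stronger, but it would identify the same pairs.

My steps are these.

1. I will subtract the medium blanks and find the onset of stationary phase in each strain's control.
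2. I will have the script integrate infected and control curves from infection to that time, always pairing wells of the same strain.
3. I will divide the infected area by the control area. A ratio under 0.8 will count as susceptible, as long as the triplicate controls show that a 20% loss is beyond ordinary noise.
4. I will count the susceptible strains for each phage and sort by that count, leaving ties as ties.
5. I will ask for dilution plating of the positive pairs, preferably with purified phage. Lactococci can make bacteriocins, so inhibition by a crude lysate does not prove infection.

I will label the table as suppression in liquid culture at this dose. Broth assays can miss siphoviruses and phages that form turbid plaques, so any negative that the group intends to rely on deserves plating too. That caution applies whichever endpoint is used, and the script needs no editing.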